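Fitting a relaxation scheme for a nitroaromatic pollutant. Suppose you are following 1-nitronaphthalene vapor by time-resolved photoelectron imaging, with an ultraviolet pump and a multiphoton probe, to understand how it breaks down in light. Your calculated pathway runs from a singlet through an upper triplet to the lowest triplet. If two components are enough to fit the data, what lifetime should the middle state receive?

Assign none yet. Multiphoton imaging can detect singlets and still miss a later step, as it does with the roughly 5 ps change visible in dissolved nitrobenzene's absorption after 267 nm excitation. Your compound may or may not behave likewise. To check, record broadband transient absorption at your imaging pump wavelength, in an alkane and an alcohol. An extra decay with a matching rise and fixed band shapes favors an overlooked intermediate, whereas shifting or narrowing calls for a cooling fit first. Keep "too fast to resolve" as your working explanation only if nothing extra appears.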